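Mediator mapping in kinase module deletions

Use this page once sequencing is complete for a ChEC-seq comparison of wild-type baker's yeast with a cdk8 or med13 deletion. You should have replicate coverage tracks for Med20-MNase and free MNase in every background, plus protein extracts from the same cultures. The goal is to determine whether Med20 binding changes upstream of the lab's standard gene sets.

1. Blot both proteins and overlay depth-scaled controls. Deletions can alter free-MNase expression or cutting, so dividing by it can fake binding changes.
2. If either check differs, calculate log2(U/T) within each library. U is signal 500 bp upstream of the transcription start, summed across that window, and T covers 500 bp centered on the transcription end, which shares the digestion. Ends must be accessible, unbound and not selectively altered.
3. Compare gene sets between genotypes, scoring free MNase separately. An equal control shift undermines any binding claim.
4. Confirm by ChIP, because validation is limited.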